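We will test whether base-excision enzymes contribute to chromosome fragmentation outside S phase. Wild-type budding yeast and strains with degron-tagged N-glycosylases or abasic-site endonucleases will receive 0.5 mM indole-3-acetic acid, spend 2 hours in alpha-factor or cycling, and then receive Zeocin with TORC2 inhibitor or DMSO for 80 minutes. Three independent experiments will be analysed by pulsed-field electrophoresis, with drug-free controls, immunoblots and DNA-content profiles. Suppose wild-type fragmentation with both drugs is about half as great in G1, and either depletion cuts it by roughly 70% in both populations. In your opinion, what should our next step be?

Your next step should be to find which stage of base excision repair TORC2 inhibition disturbs in G1. Measure abasic sites and single-strand breaks over time, with and without inhibitor, and test whether limiting gap filling or ligation reproduces the fragmentation.

Provided the profiles confirm a sustained arrest and the blots confirm depletion, your result would support a role for these enzymes outside S phase. Similar protection from removing either of two consecutive activities suggests that base removal followed by incision converts nearby lesions into double-strand breaks without replication forks.

Arrest could change Zeocin uptake or activity, which might contribute to the twofold difference between G1 and cycling cells. However, your conclusion rests on comparing depleted and wild-type cells within G1, where both share the arrest, auxin and drug exposure. Setting cycling wild type at 100, depletion takes fragmentation from 100 to about 30 in cycling cells and from 50 to about 15 in G1. Less initial damage in arrested cells would not explain that second drop, so you can move on to mechanism.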